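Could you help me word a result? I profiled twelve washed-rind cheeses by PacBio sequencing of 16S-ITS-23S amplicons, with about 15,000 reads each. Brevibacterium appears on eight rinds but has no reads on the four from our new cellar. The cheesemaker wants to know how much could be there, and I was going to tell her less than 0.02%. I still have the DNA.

Give her no percentage yet. This method can return zero reads for a genus making up a tenth of a community, even while detecting it elsewhere. Your 3/N ceiling is really 3/(N × r), for N reads, and relative recovery, r, could be near zero for that cellar's strains.

Laboratories' experiences differ, so check those four extracts by short-read 16S sequencing with different primers, known positives and extraction blanks. A signal clearly above the blanks overturns your zero. Otherwise, quote that assay's validated detection limit. Meanwhile, write: "Not detected, which does not establish absence or low abundance."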